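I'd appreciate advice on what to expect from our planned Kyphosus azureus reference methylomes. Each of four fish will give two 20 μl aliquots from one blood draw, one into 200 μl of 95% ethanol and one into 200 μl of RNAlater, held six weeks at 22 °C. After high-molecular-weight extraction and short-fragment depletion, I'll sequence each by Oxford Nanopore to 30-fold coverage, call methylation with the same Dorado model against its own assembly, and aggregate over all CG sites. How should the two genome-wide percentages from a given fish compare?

I picture a nucleated fish red cell, the source of nearly all this DNA, dropping into ten volumes of preservative. In ethanol, still about 86% after mixing, it dehydrates and its proteins denature within seconds to minutes. In RNAlater, concentrated salt precipitates its proteins nearly as quickly. Could it rewrite its methylation first? Shifting the total by one percentage point means changing upwards of a hundred thousand sites per genome, which a quiescent cell with failing enzymes won't manage.

Then its DNA waits six weeks at 22 °C. The methyl group is held by a stable carbon-carbon bond, and deamination over that time is negligible. The strands may acquire breaks, perhaps more in one preservative, so I wonder whether short-fragment depletion could skew what survives. That would require heavy loss strongly tied to methylation, whereas scattered breaks mainly cost length and yield. By the time a strand reaches the pore, the preservative has been washed away, and the same model reads the same modified bases.

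I expect each fish's two percentages to agree closely, roughly within one or two percentage points, with no meaningful preservative effect. Read length, yield and assembly contiguity may differ more noticeably.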